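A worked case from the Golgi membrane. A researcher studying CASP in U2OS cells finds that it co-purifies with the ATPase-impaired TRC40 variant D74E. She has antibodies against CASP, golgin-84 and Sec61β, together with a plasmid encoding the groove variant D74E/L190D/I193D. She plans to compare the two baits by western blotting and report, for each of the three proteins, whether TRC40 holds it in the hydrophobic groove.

Her two baits can answer the question for Sec61β, but she needs a third for the golgins. Aspartates at positions 190 and 193 leave a groove that may still accept certain transmembrane segments, so persistent binding would be ambiguous.

1. She should inspect the segments first. CASP and golgin-84 each have a central histidine, which predicts retention by the aspartate variant. Sec61β should be lost, even though it can localize without TRC40. Its mean Kyte–Doolittle hydropathy, 2.05, also provides a rough benchmark, as values around or above it favor trapping.
2. She should build D74E/L190K/I193K and express it alongside both planned baits, wild type and empty vector. All are immunoprecipitated from ultracentrifuged cytosol with no detergent or crosslinker.
3. For every lane, she should divide the client band by the bait band and scale the result so that D74E equals one. Increases deserve as much attention as decreases.
4. She should classify each protein from both variants. A drop with aspartates supports ordinary groove binding. Persistence with aspartates and a drop with lysines, expected for golgin-84, suggests charge-sensitive groove binding. Persistence or gain with both, expected for CASP, suggests a different mode such as chaperoning. The two golgins can thus look alike in her original design and differ once the charge is reversed.
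5. She should stain the cells for diffuse, trapped protein, see whether the groove variants restore localization, and test for a cytosolic pool by digitonin washout.
6. To learn whether each protein needs the pathway, she should separately co-deplete TRC40 and WRB and measure its level. An unchanged level despite trapping suggests a backup route.

The histidine flags retention without explaining it. Evidence for an electrostatic cause is limited to a few related golgins and overexpressed bait, so she should test histidine substitutions. Even clear co-purification does not show that a complex is on its way to the membrane.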